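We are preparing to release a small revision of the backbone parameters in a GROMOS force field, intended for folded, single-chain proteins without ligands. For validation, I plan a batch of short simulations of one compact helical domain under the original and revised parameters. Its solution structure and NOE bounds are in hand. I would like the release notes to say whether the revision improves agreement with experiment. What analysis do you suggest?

Divide that batch among about five structurally varied proteins, with matched triplicates under each parameter set. Over short runs, related GROMOS sets differ less than proteins or even replicates do, so an improvement on your helical domain cannot support a general claim.

For every protein, calculate revised minus original for RMSD, hydrogen bonds, surface area, secondary structure and NOE violations, and note which direction approaches experiment. Improving one often worsens another. If the direction depends on the protein, a bigger panel is worth trying, although it need not produce a winner. You could fit force field as fixed, and protein and nested replicate as random, with false-discovery control and refits omitting each protein.

Give NOE scores by run and with equal-length runs pooled, using ⟨r^−3⟩^(−1/3) distances, since runs in different conformations score too harshly alone. Inspect any residue that dominates the violations. Where its assignments look doubtful, add ambiguous, pseudoatom-corrected scores for both sets.

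Announce a provisional improvement only if it holds throughout the proteins and metrics. Failing that, list the gains and losses with their sizes.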